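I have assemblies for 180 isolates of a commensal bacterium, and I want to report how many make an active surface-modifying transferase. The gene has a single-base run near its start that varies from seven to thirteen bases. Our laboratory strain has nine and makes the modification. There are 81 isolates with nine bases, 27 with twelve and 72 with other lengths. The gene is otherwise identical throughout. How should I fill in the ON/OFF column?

Such lengths arise when the polymerase slips during replication. Gaining one or two bases shifts the frame, while gaining three preserves it but adds an amino acid. Even one extra residue can abolish activity, so calling every in-frame allele ON may overcount.

Give frame and function separate columns, and subtract nine from each length.

1. Where the difference is zero, predict ON.
2. Where it is not divisible by three, predict OFF, since the frameshift comes early.
3. For twelve bases, enter "in frame, function unresolved", or a missing value if the column must be binary.

For now, report a predicted active fraction of 81/180 to 108/180, or 45% to 60%.

Then assay the modification in several independent twelve-base isolates beside active and frameshifted controls. Recheck the run in those cultures, and confirm that the molecule receiving the modification is present. Call twelve ON if product is consistently found and OFF if it is consistently undetectable. This sensitivity is documented for only one enzyme, so yours could go either way.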